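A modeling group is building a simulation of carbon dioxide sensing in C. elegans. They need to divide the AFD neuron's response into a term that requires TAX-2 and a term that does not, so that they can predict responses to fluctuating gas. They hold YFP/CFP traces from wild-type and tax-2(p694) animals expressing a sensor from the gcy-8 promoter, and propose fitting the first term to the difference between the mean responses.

A mutant trace reflects other pathways plus whatever gene function remains. Subtraction can therefore reveal the full requirement only when none remains, which a promoter deletion like p694 cannot guarantee, whatever its behavioral effects. Indeed, AFD's late rise increases in p694 and disappears in the null ot25, so the fitted term would have the wrong sign. It follows that both sequence-confirmed alleles must be imaged with the same sensor.

Next, each trace strings together a dip, a rise, and a removal spike, and neither allele erases everything. Opposite signs cancel in a mean, so compute (Rf − R0)/R0 per phase. The dip compares the ratio 10–30 s after onset (Rf) with 30–10 s before (R0). The rise compares the pulse's final 30 s with the 30 s preceding onset. The spike compares 8–16 s after removal with 16–8 s before.

Finally, precision depends on photons, and gcy-8 expression depends on tax-2. Hence retain dim nulls, expose longer, match wild-type settings, and set a phase to zero only if a normal change would be detectable. Keep the rise term provisional, since the alleles' disagreement remains unexplained.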